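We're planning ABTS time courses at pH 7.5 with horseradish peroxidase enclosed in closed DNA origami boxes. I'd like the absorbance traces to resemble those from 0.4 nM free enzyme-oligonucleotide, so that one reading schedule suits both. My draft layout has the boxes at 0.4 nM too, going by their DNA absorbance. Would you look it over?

Leave the box concentration open until you have measured their activity. Well-loaded closed cages can turn over ABTS roughly ten times faster than free enzyme at this pH, which could send your traces off scale. Yet laboratories disagree, and open tubes can be far slower than equimolar conjugate. Nobody knows why the results diverge.

Spend one plate on a series of boxes spanning 0.04–16 nM, with 0.4 nM among them. Your benchmark is 0.4 nM conjugate added to boxes that have no capture strands. Also put some of those strand-free boxes through the whole loading and cleanup procedure. If they oxidise ABTS appreciably, enzyme is carrying over and your samples need another purification. Every well should share the same substrate, pH, salts and solvent.

Fit the earliest part of each trace, subtract the blank, and discard concentrations outside the proportional range. Box rate per nM divided by benchmark rate per nM gives r. An r of 4 would mean using 0.1 nM, whereas 0.5 would mean 0.8 nM. Confirm the colour on your reading schedule, then enter 0.4/r nM in the layout.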